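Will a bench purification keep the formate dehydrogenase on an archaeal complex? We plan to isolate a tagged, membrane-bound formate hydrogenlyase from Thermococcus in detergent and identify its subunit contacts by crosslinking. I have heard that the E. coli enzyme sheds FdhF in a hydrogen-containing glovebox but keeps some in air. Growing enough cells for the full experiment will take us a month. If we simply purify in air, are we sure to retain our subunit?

No, though it is a sensible thing to try. Tagged, detergent-extracted E. coli complex does lose essentially all its FdhF under 3–4% hydrogen, despite having high hydrogenase activity. Air preserves partial occupancy, at the price of an impaired [NiFe] site, more membrane-arm loss and about 20-fold slower hydrogen uptake. The leading explanation is that the reduced complex binds FdhF less tightly, although other chamber handling could dislodge it, or oxidation could create an artificially firm contact. Your archaeal enzyme may respond differently.

Before the month of growth, divide one small cell batch between air and the glovebox. Match the buffer, lysis, duration and temperature. After gel filtration, compare hydrogenase activity and the ratio of formate dehydrogenase to tagged subunit, verifying the band by mass spectrometry. Activity alone will not tell you whether the subunit stayed on.

If only air retains it, crosslink that material and label the contacts as air-exposed. If the glovebox retains it equally well, stay anaerobic. Commit the large culture only to a condition that keeps the subunit.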